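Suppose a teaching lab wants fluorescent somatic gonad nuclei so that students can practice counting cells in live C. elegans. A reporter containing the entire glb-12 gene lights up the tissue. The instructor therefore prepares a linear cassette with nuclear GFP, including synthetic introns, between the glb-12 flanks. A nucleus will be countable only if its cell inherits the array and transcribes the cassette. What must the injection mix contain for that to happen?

Include purified PCR fragments spanning glb-12 intron 1, introns 2–3 and intron 4, each at 2–6 ng/µL, with the cassette and marker. This follows from how the signal arises. Somatic gonad expression requires both the flanks and the native introns. Swapping in GFP removed the latter, and synthetic introns do not restore their function. Injected molecules join into arrays, so separate fragments should land near the promoter, making recloning unnecessary. That mechanism is presumed, so confirm the outcome by comparing gonadal nuclei in lines made with and without fragments.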